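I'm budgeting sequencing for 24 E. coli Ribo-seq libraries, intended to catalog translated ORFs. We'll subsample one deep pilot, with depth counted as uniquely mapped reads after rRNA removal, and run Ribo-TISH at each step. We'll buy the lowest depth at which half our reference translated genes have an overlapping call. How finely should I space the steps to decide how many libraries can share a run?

Variable rRNA contamination usually tops the list of budgeting worries, but your depth already excludes those reads.

Spacing matters less than the fact that the slightest contact with a target counts toward your goal. Minimize cost against a standard like that, and you buy just enough to produce traces of what you wanted.

Here the traces are the short nested fragments that make up most of Ribo-TISH's bacterial output. Counting them can exaggerate sensitivity about tenfold, so you could meet your target, sequence all 24 libraries, and obtain very few complete ORFs.

Twofold steps will do for a first pass, once the scoring is changed. Switching to shared stop codons won't help, as in-frame fragments have those too. Require 70% reciprocal, same-strand overlap with each coding region (`bedtools intersect -u -s -f 0.7 -r`, reference genes as `-a`), and draw curves at 1% and 90% as well. If the loose curve stays far above the others at full depth, confirm the fragments in a browser and repeat the titration with DeepRibo or REPARATION. Set the number of libraries per run from the depth at which the 70% curve reaches your target.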